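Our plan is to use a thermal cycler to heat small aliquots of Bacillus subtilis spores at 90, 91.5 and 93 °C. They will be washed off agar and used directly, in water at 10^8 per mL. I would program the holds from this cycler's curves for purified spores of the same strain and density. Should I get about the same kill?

Those programs would overstate your kill. At these temperatures and this density, crude plate-grown spores die more slowly than purified ones, and no established multiplier converts the times.

Split two independent harvests into crude and purified portions, matching preheating, storage and viable counts. Run them together at each temperature, and read off when each reaches your target reduction. If the gap exceeds replicate scatter, first try holds taken from the slower curves, keep one documented harvesting procedure, and confirm the kill in the cycler.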